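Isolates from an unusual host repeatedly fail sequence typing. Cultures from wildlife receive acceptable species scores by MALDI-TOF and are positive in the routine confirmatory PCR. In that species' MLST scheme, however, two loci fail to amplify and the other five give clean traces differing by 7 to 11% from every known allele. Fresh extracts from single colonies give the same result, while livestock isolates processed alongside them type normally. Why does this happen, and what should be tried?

These isolates most likely belong to a related species, possibly undescribed, or a deeply divergent lineage. Housekeeping alleles within a species usually differ by only a few percent, so 7 to 11% across five loci is strong evidence, and similar divergence at primer sites would explain the two failures. MALDI-TOF reports the nearest entry in its library, and confirmatory PCRs can detect relatives that were absent from their validation panels. A sister species sharing protein peaks and primer sites can therefore pass both, even when more distant relatives clearly fail, so together they may establish only the genus. This does not hold for every genus or assay, so check which close relatives your library and PCR validation cover.

A less likely explanation is a true member of the species carrying imported alleles, but recombination would rarely affect every locus. Clean, reproducible traces and normal livestock results effectively exclude mixtures and reagent problems.

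The quickest check uses the existing data. Search the five sequences against GenBank and the whole genus in PubMLST, then build individual and concatenated trees including type strains of neighbouring species. Consistent clustering with another species suggests that identity, and it may have its own scheme. A consistently separate branch suggests a new taxon, while conflicting placements point to recombination. Sequencing 16S rRNA often cannot resolve relatives this close.

Next, sequence the genomes of two or three representative isolates at about 50-fold coverage. Compare them with type strains using FastANI, or the TYGS web server if bioinformatics support is limited. Average nucleotide identity below about 95 to 96%, or digital DNA hybridisation below 70%, supports a separate species. The assemblies will also reveal the missing loci and allow primers to be redesigned.

If genomes are out of reach, lower the annealing temperature by 3 to 5 degrees or try degenerate primers for the genus, sequencing any product. The five working loci can meanwhile serve to compare isolates.

Report the cultures provisionally at genus level, noting their closest relative, and freeze them with host and location details. Once they are identified, adding their spectra to the local MALDI-TOF library may help flag the next ones. Check that they separate from the livestock isolates, by score and in a spectral dendrogram, before trusting routine calls.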